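A signal from partway through a process tends to exaggerate how often it finishes. In gene editing, a reporter driven by its own promoter announces that the DNA has arrived, yet the therapeutic protein may be missing, possibly because that promoter silences its neighbour.

Even closer coupling can deceive. Immunologists track engineered receptors using a marker translated from the same RNA, but the marker can be plentiful and the receptor scarce. Nobody knows why. Both signals vouch only for an earlier stage.

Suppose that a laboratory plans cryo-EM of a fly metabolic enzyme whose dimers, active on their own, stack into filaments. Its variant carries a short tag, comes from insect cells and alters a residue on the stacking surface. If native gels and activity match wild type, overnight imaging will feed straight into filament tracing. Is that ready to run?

Again the checks stop before the last step, so they can miss its failure. Bands and catalysis are the markers here, and long filaments in ice are the unverified product. The laboratory risks overestimating assembly and ignoring most of its particles.

Preliminary evidence from human cystathionine beta-synthase shows that an interface variant with normal gels, activity and activation can appear almost entirely as dimers. For the fly enzyme this is a suspicion, raised by the residue's position and reinforced if its melting temperature drops. Screen it beside wild type at matched concentration and buffer, pick dimer-sized single particles first, and reserve tracing for micrographs that contain filaments.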